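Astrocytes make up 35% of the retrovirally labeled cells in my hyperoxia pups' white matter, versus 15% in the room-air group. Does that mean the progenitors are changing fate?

Possibly, but the percentage alone can't show it. I'd check these in order:

1. Oligodendrocyte lineage cells may have died or divided less, both known effects of hyperoxia. Compare absolute labeled numbers per pup, and stain for Olig2 with cleaved caspase-3 soon after exposure begins. Unchanged astrocyte numbers with fewer oligodendroglia would favor this.
2. If you injected after exposure began, you may have labeled fewer or different progenitors, since retrovirus only marks dividing cells. Check labeled counts and markers 48 hours after injection.
3. Labeled astrocytes may have proliferated, which an EdU pulse would test.
4. If you scored by GFAP, reactive astrocytes may simply be easier to detect. Recount with Aldh1l1 and Sox10.

A fate change becomes convincing if astrocyte numbers rise as oligodendroglia fall, without differences in initial labeling, death or division to explain it. To test it directly, label sparsely before exposure and compare clone composition.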